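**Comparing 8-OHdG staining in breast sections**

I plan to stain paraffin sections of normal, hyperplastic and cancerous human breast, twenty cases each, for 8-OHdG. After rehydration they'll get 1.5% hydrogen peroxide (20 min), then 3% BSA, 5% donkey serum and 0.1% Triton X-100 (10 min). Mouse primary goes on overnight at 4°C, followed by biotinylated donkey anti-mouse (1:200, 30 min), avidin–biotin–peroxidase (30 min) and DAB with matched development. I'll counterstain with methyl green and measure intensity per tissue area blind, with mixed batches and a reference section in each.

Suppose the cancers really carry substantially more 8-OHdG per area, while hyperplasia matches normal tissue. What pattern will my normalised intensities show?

Avidin–biotin peroxidase staining was developed mainly for protein antigens in fixed tissue. It assumes that the blocking steps do not create the target, and that the tissue does not bind the detection reagents appreciably. Both assumptions deserve a look for an oxidised base in breast.

Peroxide can oxidise guanine where redox-active metal is available, so your block could add some 8-OHdG. However, peroxide alone reacts poorly with guanine, and all sections receive the same short exposure. To erase a substantial difference, the new damage would have to swamp the existing signal or arise preferentially in the benign tissue. Some added background, greater in cellular areas, is more plausible. Moving the block after the primary on a few adjacent sections would check this easily.

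The secondary could bind tissue non-specifically or recognise human immunoglobulin in stroma and plasma cells. But this is human tissue, so there is no mouse-on-mouse problem, and donkey serum with BSA is an appropriate block. Residual binding would need to rival the specific staining and differ between diagnoses to change the pattern, which is unlikely. Endogenous biotin can likewise stain breast epithelium, but it is mainly troublesome in paraffin sections after heat retrieval, which you are not using. A section without primary would reveal either background.

I would expect clearly higher normalised intensity in the cancers, with hyperplasia close to normal and some overlap between individual cases. Background and the non-linear response of DAB will probably make the measured fold difference smaller than the true one, while your reference section should absorb much of the batch variation. The result describes 8-OHdG per area, as you intend, so it includes any contribution from the greater cellularity of the cancers.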